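Grafting knockdown cells into a jellyfish embryo should show whether a gene orients neighbouring cells. But poorly integrated tissue can redirect them by itself, probably by pulling on them or changing adhesion, so matched control grafts are essential. Whenever an intervention has effects of its own, repeating it reproduces those as well.

**Exercise**

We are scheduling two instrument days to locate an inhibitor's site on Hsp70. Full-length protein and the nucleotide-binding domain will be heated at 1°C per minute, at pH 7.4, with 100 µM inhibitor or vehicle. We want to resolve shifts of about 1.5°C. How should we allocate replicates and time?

**Solution**

The only contrast is between adding and withholding a substance, which lumps general disturbance with specific action. The inhibitor is our graft, its fit to a pocket our knockdown, and nothing yet serves as the control graft. Extra wells could just make a false assignment more precise.

A shift this small, absent from the fragment, can also come from detergent, probably clinging to hydrophobic surfaces. On day one, therefore, run vehicle, inhibitor, ADP and 100 µM CHAPS on both constructs with equal DMSO. Quadruplicates take 32 wells. Because laboratories report differing results, including decreases, determine your own detergent shift's direction and magnitude. Reserve day two for surface plasmon resonance up to about 200 µM, solubility permitting, and assign no site unless binding saturates with believable stoichiometry.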